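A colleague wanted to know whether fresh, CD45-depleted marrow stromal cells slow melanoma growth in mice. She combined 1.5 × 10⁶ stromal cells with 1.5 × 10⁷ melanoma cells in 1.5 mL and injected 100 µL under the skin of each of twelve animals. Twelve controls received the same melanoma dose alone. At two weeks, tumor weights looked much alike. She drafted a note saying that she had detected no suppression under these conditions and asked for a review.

Her reading is appropriate. The first thing to check in a negative experiment of this kind is the dose per mouse, because suppression by fresh marrow stroma can fade as more is added. It can be clear at one stromal cell per ten tumor cells, slight at equal numbers, and gone at two per tumor cell. A null result at either high ratio would call for a repeat with less stroma.

Her tube, however, held fifteen doses. Each mouse received 10⁵ stromal cells and 10⁶ melanoma cells, which is already the recommended starting ratio of 0.1. She can finish the analysis in the ordinary way.

First, she should confirm from her records that the counts refer to viable cells and that both groups were handled alike.

Second, she should plot every tumor weight, treating each mouse as one observation and accounting for any missing animals.

Third, she should run her planned comparison and give the difference between groups with its confidence interval. That interval shows how much suppression remains compatible with her data. If it is wide, she should say that the estimate is imprecise.

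Fourth, she should state both cell numbers, the isolation procedure, the tumor line, the injection site, and the endpoint. Her conclusion applies to that dose given together with the tumor cells, and it says nothing about established tumors.

Finally, she should note that findings differ among laboratories and that the evidence for the dose pattern is narrow, so suppression at 0.1 is never guaranteed. She can check whether her result holds by repeating it with an independent marrow preparation.

With those details included, the note can go out with its conclusion unchanged.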